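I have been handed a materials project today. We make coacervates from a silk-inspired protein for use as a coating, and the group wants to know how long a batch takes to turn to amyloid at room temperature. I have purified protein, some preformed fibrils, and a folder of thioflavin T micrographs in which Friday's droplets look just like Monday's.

First I need to follow the fluorescence of the whole suspension from the moment I mix it. The folder is no evidence of stability. Coacervates can glow from the outset, probably because their viscous interior hinders the dye's rotation, and they may look no different once the batch contains fibrils.

I will use 15 µM dye in a sealed plate at constant temperature, exciting at 440 nm and reading at 485 nm every quarter of an hour. After subtracting the blank, I will find when the signal gets halfway from its fresh value to its plateau. That half-time is my number, although it need not mean that half the protein has converted. A trace still climbing needs longer, and a flat one means no conversion detected.

I also need negative-stain electron micrographs of fresh and aged material, including some aged without dye. A sustained rise plus new, unbranched fibrils will convince me even if no droplet ever brightens. As a check, wells seeded with my preformed fibrils should reach halfway sooner.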